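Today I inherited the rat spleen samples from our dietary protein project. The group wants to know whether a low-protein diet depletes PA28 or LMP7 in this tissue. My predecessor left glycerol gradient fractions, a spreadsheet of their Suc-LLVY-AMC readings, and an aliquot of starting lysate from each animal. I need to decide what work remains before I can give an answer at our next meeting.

The spreadsheet cannot settle this. In mouse macrophages, the peak can look almost normal without PA28α/β, and removing LMP7 reportedly lowers, spares or boosts cleavage, for reasons nobody has established. With labs disagreeing, I cannot assume how rat spleen behaves.

My priority is therefore to blot each animal's lysate for PA28β and LMP7, normalize to loading, and compare the diets. Before interpreting activity, I also need wild-type and knockout material for each protein, processed our way. If only mouse knockouts are available, I will treat that calibration as provisional.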